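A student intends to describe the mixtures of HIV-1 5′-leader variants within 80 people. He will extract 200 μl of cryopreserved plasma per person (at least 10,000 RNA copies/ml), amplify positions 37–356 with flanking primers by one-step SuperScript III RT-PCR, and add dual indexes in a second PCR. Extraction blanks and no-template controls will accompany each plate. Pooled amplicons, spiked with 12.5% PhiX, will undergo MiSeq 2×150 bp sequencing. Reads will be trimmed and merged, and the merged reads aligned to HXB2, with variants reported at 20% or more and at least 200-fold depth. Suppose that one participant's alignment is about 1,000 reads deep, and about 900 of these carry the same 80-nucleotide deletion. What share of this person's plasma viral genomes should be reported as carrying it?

Start with which molecules can reach that alignment. Positions 37–356 span 320 nucleotides, more if the primers lie outside them, while two 150-base reads cover at most 300. Intact amplicons therefore have no overlap and cannot merge. Allowing 10–20 bases of overlap, only products shortened by at least 30–40 nucleotides get through. An 80-nucleotide deletion leaves about 240 and merges easily, so the pipeline keeps deleted molecules and discards intact ones.

The depth hints at how large this effect is. A standard MiSeq run shared among 80 people should give very roughly 100,000 read pairs each. If this participant received that many, 900 deleted reads would be about 1%. The other 100 aligned reads are probably other short products or false merges, and neither your blanks nor your thresholds would expose the bias.

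The deletion could also be an artefact, since reverse transcriptase can skip across leader hairpins and PCR favours shorter products. Such events would be unlikely to account for 90% of a whole library, but even a rare one could dominate after this filtering.

No share should be reported from this alignment, and certainly not 90%. The deletion is most likely a small minority and may not exist in the virus at all. Check the fraction of pairs that merged, then align the unmerged pairs too, using a deletion-aware aligner, and recount. Better still, sequence at 2×250 or 2×300, and confirm any deletion still above 20% in an independent RT-PCR.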